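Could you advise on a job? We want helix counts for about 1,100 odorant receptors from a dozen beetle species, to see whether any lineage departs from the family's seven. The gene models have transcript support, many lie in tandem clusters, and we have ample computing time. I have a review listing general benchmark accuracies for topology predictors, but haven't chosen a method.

Those accuracies were earned on a different population from yours, and a forecast inherits the traits of the population behind it. People who print gels meet this problem: an ink printed in a particle bath can be far softer than its castings suggest, probably because trapped particles melt away.

Your benchmark treats each kind of protein roughly once, while your duplicated genes could repeat one awkward helix hundreds of times. You might then overrate the counts and announce a lineage with altered topology. Insect odorant receptors aren't GPCRs, so I only suspect this, but in human GPCRs a tool rated near 80% can manage about half. Results there conflict between labs.

Don't select by general score or use of profiles. Try several algorithms, in your own pipeline, on insect receptors of known topology. Build a consensus, weighting each predictor by its accuracy, from 0 to 1, and experimental evidence by about 20. Inspect split votes and unusual counts, and label subfamilies without characterized members as provisional.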